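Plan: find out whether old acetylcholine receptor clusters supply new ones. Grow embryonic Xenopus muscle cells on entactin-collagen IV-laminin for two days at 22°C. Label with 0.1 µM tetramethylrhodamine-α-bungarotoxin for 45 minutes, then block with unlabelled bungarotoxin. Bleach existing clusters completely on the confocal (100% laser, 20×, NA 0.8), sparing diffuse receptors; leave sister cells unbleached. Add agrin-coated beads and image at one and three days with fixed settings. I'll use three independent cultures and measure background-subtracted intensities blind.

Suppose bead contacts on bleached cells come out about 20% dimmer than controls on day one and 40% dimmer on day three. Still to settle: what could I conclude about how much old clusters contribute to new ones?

Only receptors present at labelling are visible. Control bead contacts can draw fluorescence from both old clusters and the diffuse pool, whereas bleached cells can supply it only from the diffuse pool. The shortfall therefore estimates the old clusters' share.

Could bleaching break up the old clusters as well as darken them? Their receptors are invisible whether they stay or scatter, so damage would matter only if it substantially changed recruitment of the unbleached diffuse receptors. That seems unlikely: the reactive oxygen acts very locally, the diffuse pool is spared, and agrin stimulation disperses old clusters in controls too. Fading and turnover of the remaining label are shared by both groups.

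Old clusters therefore do supply new ones, providing roughly 20% of the originally labelled receptors at bead contacts on day one and 40% on day three, with the rest coming from the diffuse pool. These are shares of the pre-existing surface receptors, since those inserted after labelling are not counted.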